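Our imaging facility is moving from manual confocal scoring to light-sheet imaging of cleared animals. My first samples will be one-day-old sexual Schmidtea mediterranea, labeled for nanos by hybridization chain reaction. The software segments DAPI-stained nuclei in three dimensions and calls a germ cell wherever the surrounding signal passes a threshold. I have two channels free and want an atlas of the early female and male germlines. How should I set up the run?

Give one free channel to piwi-1. Some 60% of the nanos-expressing cells in the future ovary region do not express it and are probably somatic. Any instrument will detect their nanos, so your present rule would map about 2.5 times too many female cells. The male map would be unaffected.

1. Mask the eyes and define anteroventral and dorsolateral volumes.
2. Threshold each channel independently and require both signals around the same nucleus. On its own, piwi-1 would bring in neoblasts.
3. Review calls in individual planes to make sure that the software is not borrowing signal from a touching neoblast.
4. Verify piwi-1 in nearly all dorsolateral nanos cells and in neoblasts at each scored depth. Fix weak detection before rejecting cells.
5. Export double-positive totals by animal and region, with nanos-only cells as a separate class.

The last channel can carry klf4l as an annotation, but filtering on it would retain little more than half the female germline. These proportions have not been widely replicated, so check them by hand in your first volumes, and do not tune thresholds to match them.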